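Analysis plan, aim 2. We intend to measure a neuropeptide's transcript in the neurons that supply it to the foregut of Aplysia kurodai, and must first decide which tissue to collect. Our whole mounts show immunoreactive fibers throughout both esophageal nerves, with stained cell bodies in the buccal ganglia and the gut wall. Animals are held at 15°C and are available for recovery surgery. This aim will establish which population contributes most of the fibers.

Tissue will be fixed no earlier than 72 hours after one esophageal nerve is tightly ligated in the living animal. Transport rates would suggest collecting the next day, but the predicted accumulation may never appear. The useful change is fading, probably from degeneration of disconnected axons, and it takes about three days.

The tie will sit midway between the ganglion and the first branches. Both nerves will be stained together, and each tied segment will be scored along its length against the matching stretch of the untied nerve. Comparison across the knot alone would confuse loss with gain.

Fading on the ganglion side will direct collection to the gut, and fading on the gut side will direct it to the ganglia. Brightening will not be required. Unchanged nerves will be classed as inconclusive. We will confirm the source by biocytin backfills with immunostaining in several preparations.

The interval has only limited, qualitative support and may differ for our species and peptide, so we will also fix animals at a later time.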